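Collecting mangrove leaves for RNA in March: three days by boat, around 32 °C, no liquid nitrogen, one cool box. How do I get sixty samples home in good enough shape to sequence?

I'd put them in RNAlater and keep them in the cool box. The manufacturer's guidance is about a day at 37 °C, a week at 25 °C and a month at 4 °C, so three days is comfortable with modest cooling. The main difficulty is getting the solution into waxy leaves.

Choose young, fully expanded leaves at a consistent time of day. Wipe off salt and mud, and immediately cut about 100 mg into strips 1 to 2 mm wide, avoiding the midrib. Submerge them in 1.5 mL of RNAlater in a prefilled 2 mL screw-cap tube. If they float, pull a brief vacuum on them in a needleless syringe with the solution. Wear gloves and clean the blade between plants. Duplicate tubes for all sixty will take 180 mL, so bring 250 mL, and use solvent-proof labels.

Prechill the box, fill it with frozen bottles, shade it under a wet towel and open it as little as possible. Let samples soak overnight, cool but unfrozen. At home, remove the liquid and store them at −80 °C.

Mangrove tannins and polysaccharides can cause more trouble than the journey. Blot the tissue, grind it frozen and extract with CTAB buffer containing 2% PVP and 2% beta-mercaptoethanol, followed by chloroform extraction, lithium chloride precipitation and DNase. Aim for a RIN of about 7 or above, but inspect the traces, because chloroplast rRNA lowers leaf scores. Borderline samples can still work with plant rRNA depletion, provided you prepare the whole set that way.

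If you can borrow a dry shipper and have it charged before leaving, that is better still, since it holds cryogenic temperatures for a week or more without free liquid. Silica gel drying is a cheap backup, though less predictable for thick leaves.

Before March, hold a few leaves of your species in RNAlater at 32 °C for three days and extract them. That tests both your worst case and your extraction method.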